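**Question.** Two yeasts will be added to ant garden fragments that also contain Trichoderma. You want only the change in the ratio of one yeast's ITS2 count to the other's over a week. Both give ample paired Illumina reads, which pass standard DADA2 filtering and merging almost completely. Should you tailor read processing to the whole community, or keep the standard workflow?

**Model answer.** Data are discarded before counting, which skews composition when losses fall unevenly. Rinsing salt from soil fractions, for example, removes more carbon from some soils than others. Here, Trichoderma reads may collapse in quality midway and be rejected unless first trimmed with a sliding window, inflating every other taxon's percentage.

To change this answer, however, the loss must affect one yeast differently from the other. Both keep their reads, and removing Trichoderma multiplies their percentages by the same factor, which cancels in the ratio.

Keep the standard workflow. Remove primers, filter with truncLen=0, truncQ=2 and maxEE=c(2,2), denoise and merge. Then divide one yeast's count by the other's at each time point.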